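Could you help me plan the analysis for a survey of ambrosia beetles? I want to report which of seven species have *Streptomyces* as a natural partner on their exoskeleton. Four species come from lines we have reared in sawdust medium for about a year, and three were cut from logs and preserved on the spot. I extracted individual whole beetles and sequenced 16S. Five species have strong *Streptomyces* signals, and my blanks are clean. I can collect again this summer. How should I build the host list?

A list of five hosts could include beetles that acquired the bacterium in your rearing tubes and beetles that carry it only internally. Clean blanks exclude neither. Both problems occur with *Pseudonocardia* in fungus-farming ants, where one genus's faithful retention of its strains does not predict another's. That evidence is limited, and I cannot say how often this happens in your beetles, so check directly.

1. Mark all seven species unknown for now, because none has a field sample of cuticle alone.
2. Keep separate columns for surface *Streptomyces*, gut *Streptomyces* and surface Actinobacteria generally. Visible growth does not establish a genus.
3. Put most of your effort into the summer collection. Preserve newly emerged and older adults immediately, from several independent galleries per species. Dissect cuticle and gut, and sequence them separately. Skip culturing, which can make a rare strain look important.
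4. Check any published records for rearing time, tissue, detection method and gallery replication before using them.
5. List a species as a carrier when its wild cuticles are consistently positive. Score it absent when adequate wild samples are negative, even if cuticles from your reared line test positive. Describe that mismatch as probable laboratory acquisition.
6. Weigh faint signals against blanks and a known wild carrier, if you have one, without requiring dominance. If all n galleries are negative and detection is reliable, the 95% upper limit on prevalence is 1 − 0.05^(1/n), or about 26% for ten galleries.
7. See whether disagreements disappear as you drop weaker records. Rerun with and without rarefaction, and with occasional carriers counted as both positive and negative.
8. Start new lines from the sampled galleries, and compare their cuticles after months of rearing with the original field samples. This tests acquisition itself.

State the localities and body parts you examined, since any absence extends no further.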